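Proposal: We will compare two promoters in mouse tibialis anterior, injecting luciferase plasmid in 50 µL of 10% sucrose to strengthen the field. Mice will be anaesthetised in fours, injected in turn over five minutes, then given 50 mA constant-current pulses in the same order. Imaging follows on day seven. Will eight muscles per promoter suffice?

Review: Sample size depends on the queue, which separates creating a condition from using it. Living systems keep changing during such gaps, and early effects can vanish. Rat cells can build kidneys in mouse embryos, for instance, but those embryos die early, so late collection finds no successes.

Your perishable effect is low conductance. Without it, both promoters will look weak, and uneven waits could add scatter.

In mouse muscle, the conductance drop is about 40% gone in one minute and entirely gone by five, probably as ions enter and fluid disperses. Even one minute roughly halves expression. Arm the stimulator first, and pulse each muscle immediately after injecting it. Record the delay, then choose your sample size from the variance under that schedule.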